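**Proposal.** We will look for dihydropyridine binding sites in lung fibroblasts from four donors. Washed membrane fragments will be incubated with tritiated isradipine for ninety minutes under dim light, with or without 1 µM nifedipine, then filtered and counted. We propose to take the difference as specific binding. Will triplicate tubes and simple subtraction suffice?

**Review.** Subtracting a blocked condition is risky when the blocker alters a second process feeding the measurement. Catalase, for instance, can overstate peroxide's role in honey because it also weakens another antibacterial ingredient. Nifedipine invites similar doubt, since it can raise cytosolic calcium in some lung fibroblasts and make later responses look inhibited.

That requires living cells and a readout sensitive to their calcium. Washed fragments have no cytosol, and you are counting bound label, so this effect cannot enter the difference.

Subtract as proposed. Average the triplicates, deduct counts with nifedipine from total counts, normalise to membrane protein, and treat the four donors as your replicates.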